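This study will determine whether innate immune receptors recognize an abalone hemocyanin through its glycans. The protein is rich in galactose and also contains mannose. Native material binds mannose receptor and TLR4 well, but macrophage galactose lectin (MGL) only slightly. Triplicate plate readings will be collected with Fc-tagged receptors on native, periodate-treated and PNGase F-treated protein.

Scoring all binding that survives treatment as glycan-independent could misclassify MGL. Periodate spares residues lacking vicinal diols, while PNGase F spares O-glycans and core α1-3-fucosylated N-glycans. Both will be reported as partial.

**Predictions.** We expect oxidation to lower mannose receptor and TLR4 binding but raise MGL binding, possibly by exposing resistant inner galactose. Digestion should lower the first two and may leave MGL unchanged. The mechanism is unproven and the direction may vary, so periodate will be titrated.

**Comparisons.** Each receptor's change will be calculated as treated minus matched mock signal, retaining the sign. If denaturation causes aggregation, protein will be heated in 130 mM glycine and 2.5 mM EDTA, pH 8.6, at 60 °C for 15 minutes, cooled, and digested for 24 hours at 37 °C. We will restore calcium and include a dissociated, undigested control. Labeled lectins will identify remaining sugars.

**Interpretation.** A gain will support glycan recognition if it survives aldehyde reduction, is suppressed by EDTA and competing sugar, and appears neither across unrelated Fc-tagged receptors nor on an oxidized nonbinding glycoprotein.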